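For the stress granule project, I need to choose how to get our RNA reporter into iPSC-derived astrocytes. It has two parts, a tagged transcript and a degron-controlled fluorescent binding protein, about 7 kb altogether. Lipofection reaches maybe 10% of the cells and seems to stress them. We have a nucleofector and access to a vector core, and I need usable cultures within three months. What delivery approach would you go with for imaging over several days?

I'd use lentivirus, with the two parts in separate vectors. A single 7 kb insert gives lower titres, and splitting lets you keep the binding protein low. Too much can outpace degradation and glow without its RNA.

Order now, allowing four to six weeks for cloning and production. Use UbC for the protein and EF1α or a doxycycline-inducible promoter for the transcript. Keep internal polyadenylation signals out of the viral orientation, and check that any tag repeats survive in transduced cells.

Try MOIs of 1, 3 and 10 without polybrene, then wait at least a week. The right level in astrocytes needs testing, so include protein-only wells and choose a dose that leaves them nearly dark. Stain for G3BP1 with and without arsenite (0.5 mM, 45 minutes) to confirm that granules appear only with stress.

If the repeats recombine or you need introns, nucleofect piggyBac constructs into progenitors and select, provided differentiation fits your deadline.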